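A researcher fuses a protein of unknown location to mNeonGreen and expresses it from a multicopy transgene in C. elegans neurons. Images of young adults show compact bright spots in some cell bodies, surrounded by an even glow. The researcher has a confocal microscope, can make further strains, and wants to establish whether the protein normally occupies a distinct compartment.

**1. Most people would first reduce expression or tag the opposite end. Why is that insufficient?**

Both changes retain mNeonGreen. Although monomeric in vitro, it can form largely immobile foci in these cells without any partner, and single-copy expression only weakens them.

**2. Which experiments decide the matter?**

Image the unfused tag with the same promoter, expression level, neurons and age, comparing spot size and frequency. Also replace it in the fusion with mEYFP (A206K), which stays diffuse alone, at matched and preferably native expression. mCherry is unsuitable because it aggregates too. Accept spots that are missing from the control, persist with mEYFP, and match a marker or antibody. Evidence for the artefact is narrow, so these checks must decide each case.

**3. What does photobleaching contribute?**

It measures mobility. In about ten animals per condition, bleach spots and diffuse regions, starting with 200 ms at full power and recording for 45 seconds. Correct for background and imaging losses, then calculate (final − postbleach)/(prebleach − postbleach). Low recovery suggests aggregates but cannot exclude genuine stable structures.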